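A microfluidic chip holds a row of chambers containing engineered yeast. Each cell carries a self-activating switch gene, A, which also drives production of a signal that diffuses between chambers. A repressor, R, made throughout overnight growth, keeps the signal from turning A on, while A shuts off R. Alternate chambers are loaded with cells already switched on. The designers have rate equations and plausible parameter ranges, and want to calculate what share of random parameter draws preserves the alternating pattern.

Most people would first set A high in the switched chambers and every other variable to zero. Yet the off cells arrive full of repressor, and the equations show why that matters.

During overnight growth without A, production at rate s and removal with lifetime τ give

dR/dt = s − R/τ.

After several lifetimes, R approaches R* = sτ. This is the level at loading. A simulation begun at zero instead follows

R(t) = R*(1 − exp(−t/τ)).

Let K be the level giving half-maximal repression. Even when R* exceeds K, the simulated cell remains poorly protected until

t = τ ln[R*/(R* − K)].

For R* = 2K, that is about 0.7τ. If the neighbors' signal activates A during this window, A suppresses R and locks itself on. A draw capable of holding the pattern then fails because of an interval the real cells never experience. Such losses can shrink the estimate severalfold, though their size depends on the model.

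The procedure follows from removing that window.

1. List the species present at loading, including R's mRNA if it is modeled.
2. Isolate their equations in one cell, with A and the signal at zero.
3. Set the derivatives to zero and solve again for every draw, because R* changes with the parameters. For a subnetwork with feedback, use a root finder with several guesses, as integration could end partway through an oscillation.
4. Give those values to the off chambers. In the on chambers, set A high and leave R at zero. Signal also starts at zero if loading washes it away.
5. Test whether each draw could hold the pattern at steady state. A must exceed its autoactivation threshold only in on chambers, and R must exceed K in off chambers. Many draws passing but failing in simulation would implicate the start.
6. Simulate identical draws from both starts and report both shares, since beginning closer to the target is an easier test.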